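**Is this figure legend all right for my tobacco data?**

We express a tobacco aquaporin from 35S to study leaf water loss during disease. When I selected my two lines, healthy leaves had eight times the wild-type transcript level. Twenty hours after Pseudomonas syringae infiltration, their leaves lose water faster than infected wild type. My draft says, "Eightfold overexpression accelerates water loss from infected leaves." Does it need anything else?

**Accepted answer:** "Eightfold" describes healthy leaves and could be too high or too low here. Infiltration can leave 35S output reduced, intact or increased, while native gene induction can wipe out a transcript lead. Findings vary inexplicably between labs, so measure yours.

Harvest infiltrated and mock leaves of every genotype at 20 hours. Quantify native plus transgenic aquaporin, both RNA and protein, using references unaffected by infection. Comparing infected with mock shows what changed. For the legend, use infected transgenic divided by infected wild type, keeping "overexpression" only if that clearly exceeds one.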